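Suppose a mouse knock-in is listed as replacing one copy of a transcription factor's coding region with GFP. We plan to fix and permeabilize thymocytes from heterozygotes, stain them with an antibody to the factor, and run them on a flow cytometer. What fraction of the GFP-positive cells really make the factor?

Reporting the double-positive fraction straight away could count the reporter twice. Let f be the fraction of GFP cells containing native protein, and assume all of those stain. Let q be the fraction of the remainder that stain because the antibody binds the reporter. Neglecting other background,

observed overlap = f + (1 − f)q.

At q = 1, overlap is complete whatever f is. This happens in a mouse retinal BAC line whose supposed replacement makes GFP fused to a short native fragment, so a knock-in deserves checking.

Sequence from the 5′ untranslated region into GFP, and compare any retained, in-frame residues with the immunogen. Stain wild-type and knock-in cells together without anti-GFP, looking for extra signal that tracks the reporter.

Meanwhile, remove q from the measurement by using an independent cell-type marker, M, allowing for other cells it labels. Calculate N(X+ and M+)/N(X+) and N(X+ and M+)/N(M+), where X is native protein in wild types or GFP in age-matched knock-ins. Compare both at two or more ages. Report agreement between populations, and leave f unclaimed until you know the antibody ignores the reporter.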